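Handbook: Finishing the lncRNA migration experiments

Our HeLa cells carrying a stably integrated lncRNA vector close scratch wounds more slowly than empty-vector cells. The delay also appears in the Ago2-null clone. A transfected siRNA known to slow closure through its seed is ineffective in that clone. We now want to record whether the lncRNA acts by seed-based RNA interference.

1. Stably express two known seed-acting shRNAs and a scrambled hairpin, copying the lncRNA's vector, selection and schedule. Expressed guides can survive Ago2 loss even when transfected ones fail, probably by using other Argonautes.
2. Verify expression and compare with negative controls within each genotype, because clones differ.
3. Count the lncRNA's persistence against RNA interference only if both shRNAs lose activity. Otherwise, record only that Ago2 is unnecessary, because silencing may continue.
4. Repeat this check in each new line, since experience elsewhere is mixed.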